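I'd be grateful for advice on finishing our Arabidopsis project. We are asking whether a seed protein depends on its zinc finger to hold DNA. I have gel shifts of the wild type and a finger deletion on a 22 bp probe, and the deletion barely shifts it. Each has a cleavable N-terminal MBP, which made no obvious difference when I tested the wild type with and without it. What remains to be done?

Your MBP control needs repeating on the deletion. Wild-type protein may tolerate a covered secondary binding surface because its finger still grips DNA. Once the finger is gone, the same obstruction could wipe out the shift.

Cut MBP off both proteins, then purify away the free tag, protease and uncut fusion. Should that prove impractical, add a pair with MBP at the C-terminus.

Next, titrate tagged and cleaved proteins against roughly 1 nM probes of 20, 40 and 60 bp, keeping buffer and GC content constant. A short probe can conceal a contribution that appears when there is room for several contacts.

For each pair and length, divide the deletion's KD by the wild type's. If that ratio changes on cleavage by more than replicate error, MBP is distorting the comparison, and you should report the cleaved result. The finger is required only if its removal eliminates binding in every condition. How often tags mislead this way is unknown, so your first interpretation may yet hold.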